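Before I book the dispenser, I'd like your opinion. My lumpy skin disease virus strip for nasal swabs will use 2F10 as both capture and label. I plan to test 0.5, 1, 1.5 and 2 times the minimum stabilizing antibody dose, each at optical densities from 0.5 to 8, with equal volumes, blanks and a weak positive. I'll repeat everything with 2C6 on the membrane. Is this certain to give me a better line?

It is very likely to, though it isn't guaranteed. When 2F10 fills both roles, the line fades as optical density climbs from 0.5 to 2, and also as particles carry more antibody, so expect a lean conjugate to win there. Laboratories disagree on the direction for same-antibody tests, and your grid checks exactly that. Capture by 2C6, at a different epitope, generally rewards more conjugate and gives around three times the best single-clone signal. Run both grids as planned, and take the strongest 2C6 condition that leaves the blanks empty.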